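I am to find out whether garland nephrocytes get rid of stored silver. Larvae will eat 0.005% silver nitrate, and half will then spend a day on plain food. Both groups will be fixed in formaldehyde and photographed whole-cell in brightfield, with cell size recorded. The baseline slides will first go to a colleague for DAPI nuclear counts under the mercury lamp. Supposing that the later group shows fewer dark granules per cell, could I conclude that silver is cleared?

Dilution by growth is the obvious objection, but growth alone would not lower a total taken over the whole of these non-dividing cells.

The groups do differ in something besides time, since only one is illuminated for another purpose before I see it. If looking at a specimen can permanently change its colour, then an earlier observation becomes a treatment, and its effect gets credited to whatever else separates the groups.

Silver inclusions can start out yellowish, and UV through a DAPI filter turns them lastingly brown, probably by reduction to the metal. The nuclear counts would darken my baseline granules, by varying amounts, while the later ones stayed pale and easy to miss. That would look like clearance even if every granule remained. I could conclude nothing about loss from this design.

The answer is to give both groups the same intentional UV dose, since keeping both dark could leave me little to count. I will take the slides before my colleague does, locate clusters in brightfield, and expose each for about 10 seconds through the DAPI cube before photographing it. I will first check on a spare slide that longer exposure adds no darkening, and lengthen the time for all if it does. Objective, attenuation, diaphragm and camera settings will stay fixed, and nuclear counts will come last. A drop that survives this would show fewer visible inclusions, though I still could not turn darkness into an amount of silver.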